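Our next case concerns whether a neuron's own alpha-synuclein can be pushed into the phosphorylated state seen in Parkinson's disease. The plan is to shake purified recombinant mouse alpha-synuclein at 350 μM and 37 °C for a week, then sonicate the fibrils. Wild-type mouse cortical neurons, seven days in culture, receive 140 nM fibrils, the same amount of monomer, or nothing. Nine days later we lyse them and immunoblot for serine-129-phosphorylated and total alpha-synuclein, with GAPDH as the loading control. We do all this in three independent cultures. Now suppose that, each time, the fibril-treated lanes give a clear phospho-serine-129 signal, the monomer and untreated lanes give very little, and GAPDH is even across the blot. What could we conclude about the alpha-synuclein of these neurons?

The obvious reading is that the fibrils seeded the neurons' own alpha-synuclein into aggregates that became phosphorylated at serine 129. Since the seeds are also mouse protein, we should consider whether we are simply detecting what we added. For that, the antibody would have to bind unmodified fibrils strongly, or the cells would have to phosphorylate much of the material they took up.

Neither is likely. Bacterially made protein carries no phosphate at this site, and a good phospho-specific antibody strongly prefers the modified form, as a lane of fibrils alone can confirm. Internalised fibrils go mostly to lysosomes, away from the cytosolic kinases, and there the exposed C-terminal tail containing serine 129 is readily trimmed off. The few seeds that reach the cytosol have nine days to recruit a continually replenished supply of full-length neuronal protein, which should far outweigh them.

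The obvious reading therefore holds. We can conclude that fibrils, unlike the same amount of monomer, reproducibly drive the neurons' own alpha-synuclein into the serine-129-phosphorylated state.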